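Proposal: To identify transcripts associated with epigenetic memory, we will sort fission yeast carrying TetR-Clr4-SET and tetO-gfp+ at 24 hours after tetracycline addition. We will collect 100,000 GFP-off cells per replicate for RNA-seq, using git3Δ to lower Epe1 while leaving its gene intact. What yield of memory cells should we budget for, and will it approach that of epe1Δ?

Review: This design names a population for its history while observing only its final appearance. Cells can be said to have retained a state only if they held it properly beforehand, and an upstream mutation may disturb that earlier stage. Here, late darkness is being taken as proof of inherited silencing. If git3Δ starts badly silenced, the sort may yield few cells, of uncertain history, whose transcripts would be mislabelled a memory signature.

That is the outcome to expect. Although git3Δ and low glucose increase spreading at a native boundary, both impair this reporter's silencing before tetracycline. The reason is unknown, and the epe1Δ yield is no guide.

Because the evidence is limited, measure the defect in untreated cultures before booking the sorter. Compare complete distributions with silenced wild-type and unsilenced controls, using an off gate fixed on GFP-negative cells. If the baseline is shifted, drop the memory label, which normalising to the starting fraction cannot justify. Should a distinct off population exist, consider sorting it before release, checking H3K9 methylation by ChIP, and following it with and without tetracycline. Restrict any conclusions to that subset.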